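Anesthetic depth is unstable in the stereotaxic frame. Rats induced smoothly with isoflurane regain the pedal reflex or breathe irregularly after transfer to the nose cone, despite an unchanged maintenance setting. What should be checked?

Check gas delivery at the nose cone first, because a poor seal lets room air dilute the isoflurane whatever the vaporizer says. Seat the incisors over the bar, slide the cone snugly over the snout, and close any gap with a diaphragm cut from a glove. Confirm that flow is switched from the chamber to the frame at about 0.5 to 1 L/min, with no loose or kinked tubing, and that active scavenging isn't pulling gas away from the nose.

Next, check the airway. A tight nose clamp, flexed neck or badly placed ear bars can all disturb breathing. If there is noise or extra effort, loosen and reposition them, draw the tongue aside, and raise the body level with the head.

Induction may also be too brief, since rats lose their righting reflex well before reaching surgical depth. Allow another minute or so at 3 to 4%, transfer quickly, and hold at 2.5 to 3% for ear bar placement before easing to 1.5 to 2.5%.

Let the toe pinch guide adjustments. Withdrawal with fast breathing means too light, whereas slow or gasping breaths without a reflex mean too deep, so turn it down. Keep body temperature near 37°C, as cooling deepens anesthesia. If the problem persists, try a standard mask on the same supply, and have the vaporizer's fill and output checked if that also fails.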